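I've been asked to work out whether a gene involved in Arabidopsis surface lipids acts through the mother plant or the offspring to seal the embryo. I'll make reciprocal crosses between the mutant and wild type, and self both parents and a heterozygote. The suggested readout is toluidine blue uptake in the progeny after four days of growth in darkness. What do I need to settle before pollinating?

I should score dissected embryos from the crosses, fully expanded but not yet mature. There is a cutin-biosynthesis mutant whose seedlings leak while such embryos stain roughly normally. If mine behaves similarly, I could get tidy inheritance ratios for a leak detectable only after germination and wrongly present them as the genetics of embryo sealing.

I'll date every pollination and pick a harvest age when wild-type embryos have finished expanding and exclude dye. I must also check stages by eye. Uptake in wild type starts dropping appreciably at mid torpedo, so slower development on one mother could masquerade as a maternal barrier effect.

Each batch needs wild type and leaky ale1-4, dissected in parallel, with damaged embryos thrown out. The baskets get a minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween-20, then five tap-water washes. If only the mutant's seedlings leak, I'll try a longer exposure on fresh embryos beside wild type.

I'll test about 30 embryos from the selfed mutant first, and commit to the crosses once I have an embryonic difference to follow.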